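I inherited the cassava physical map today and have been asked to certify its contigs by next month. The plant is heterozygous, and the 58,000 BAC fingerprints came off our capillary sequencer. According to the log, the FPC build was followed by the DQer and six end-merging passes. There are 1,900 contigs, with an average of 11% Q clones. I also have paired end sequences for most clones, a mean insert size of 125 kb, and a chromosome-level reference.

My first instinct is to audit pass six, since the DQer has already run. But all it did was retry at tighter cutoffs. A strongly supported false join from the original build could still be there, surrounded by Q clones and absent from the merge log.

I'll sort by Q clones over total clones and read the contigs above about 20% first. Since the sequences already exist, I can screen every contig computationally and let the alignments decide.

After repeat masking, I'll keep clones whose ends align unambiguously, in consistent orientation, within about 250 kb. I need at least two on one chromosome and two on another to call a chimera, and I'll also look for widely separated clusters on one chromosome. A single stray clone gets removed. Apparent duplications aligning to the same interval may just be the two haplotypes.

I'll try 1e-60 on confirmed cases, expecting to cut most by hand until each piece maps to one place.

Other groups' findings on Q fraction are inconsistent, so I'll compare chimera rates above and below 20% before recommending that threshold.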